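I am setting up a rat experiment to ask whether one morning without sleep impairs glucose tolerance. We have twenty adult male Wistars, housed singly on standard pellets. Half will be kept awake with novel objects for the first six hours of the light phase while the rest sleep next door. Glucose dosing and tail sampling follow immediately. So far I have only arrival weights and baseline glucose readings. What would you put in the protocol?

Begin with a feeding and weighing pilot, because a glucose curve reflects recent meals and energy balance. Mice kept awake over these hours may eat their usual amount or more than twice as much, and can lose about 5% of their weight with food available. Findings vary between laboratories and may not transfer to rats, so let your own measurements decide the design.

1. Weigh every rat at the planned testing hour on two baseline days and again after treatment. Calculate percentage change as 100 × (final weight − baseline mean) / baseline mean. Measure intake in both groups, subtracting spilled food.

2. If the wakeful rats eat more, match intake or remove pellets from both groups for the six hours. This matters especially for your assay, since a recent meal can masquerade as an effect of lost sleep. Continue weighing, because an animal can eat extra and still run a deficit.

3. If weight falls, go beyond pair-feeding, which equalizes only what goes in. Use fed sleepers, fed deprived rats and fasted sleepers, all in home cages with water.

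4. Adjust the fast until its weight loss matches that of deprivation. Record sleep, as hungry animals may stay awake. Test all groups at the same circadian time without refeeding.

5. To approximate any shortfall, fit hourly baseline data to intake = a + b × minutes awake. Sum predicted minus observed intake across the six hours.

6. If there is weight loss, consider giving additional deprived rats supplemental food, with sleepers on the same diet, and confirm that weight holds. Both this and weight matching are reasoned controls awaiting validation.

Compare the deprived rats directly with each sleeping group. An impairment that separates them from both and survives supplementation is your best candidate for a sleep effect. One that fasting reproduces may be metabolic. Include corticosterone, since the stress of being kept awake remains uncontrolled.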